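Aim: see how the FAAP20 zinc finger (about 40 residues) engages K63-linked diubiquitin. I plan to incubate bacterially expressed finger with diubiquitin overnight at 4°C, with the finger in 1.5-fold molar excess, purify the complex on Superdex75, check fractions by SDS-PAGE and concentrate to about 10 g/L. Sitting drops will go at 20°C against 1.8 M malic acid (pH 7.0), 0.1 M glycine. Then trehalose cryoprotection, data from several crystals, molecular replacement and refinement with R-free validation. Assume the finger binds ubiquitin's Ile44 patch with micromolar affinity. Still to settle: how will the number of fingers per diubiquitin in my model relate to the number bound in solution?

Let's count sites first. K63-linked diubiquitin is extended, with both Ile44 patches exposed, and a finger this small should fit on each. Our 1.5-fold excess per diubiquitin is therefore only 0.75 fingers per site. Even with perfect binding, we cannot average more than 1.5 per chain.

Next comes the column. Micromolar binding typically means dissociation within about a second or less, while the run takes tens of minutes or more. As the sample dilutes to perhaps tens of micromolar, released finger, at roughly 5 kDa, falls behind the 17 kDa diubiquitin. With a dissociation constant near 1 µM we would keep much of it, but at tens of micromolar we could lose most. Both bands could still appear on the gel.

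Concentrating to 10 g/L gives roughly 0.45 mM complex, so the remaining finger rebinds, but nothing replaces what was lost. If we retain about one finger per chain and the sites are independent, we have roughly 25% empty, 50% singly bound and 25% doubly bound chains, all exchanging rapidly.

Now we let a lattice choose among them. Ubiquitin often packs through its Ile44 patch, and 1.8 M malate favours hydrophobic contacts. Displacing a micromolar ligand at these concentrations costs a few kilocalories per mole, which packing can supply, and with about half the patches already vacant it hardly needs to. Several crystals of the same form and a good R-free would simply confirm the same selection.

So our model need not match solution, and it will most likely undercount, showing one finger per diubiquitin although two can bind at saturation. A doubly bound crystal remains possible, but a bare ubiquitin would not demonstrate one-to-one binding or linkage-specific recognition. We should add finger back after the column to about three per diubiquitin, inspect any empty patch for lattice contacts, and measure the solution stoichiometry by calorimetry or NMR titration.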